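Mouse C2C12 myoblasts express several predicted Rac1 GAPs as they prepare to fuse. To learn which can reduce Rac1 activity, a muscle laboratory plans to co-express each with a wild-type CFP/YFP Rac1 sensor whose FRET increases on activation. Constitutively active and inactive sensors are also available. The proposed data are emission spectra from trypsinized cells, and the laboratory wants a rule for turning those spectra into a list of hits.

Each spectrum sums light from GTP-bound and GDP-bound sensors. Its acceptor/donor ratio, R, therefore lies roughly between those of the inactive and active mutants. Define its position as P = (R − R_inactive)/(R_active − R_inactive).

A GAP moves the sensor toward the inactive state, so the largest possible fall in R is P × (R_active − R_inactive), with P measured for sensor alone. When P approaches zero, even a powerful GAP produces no visible change.

Preparation can set P. Trypsinization by itself takes overexpressed TC10 sensor in HEK293T cells from near one to near zero. Identical handling cannot replace that lost range, and chilling cannot be assumed to protect it. Where this happens, GAPs must be measured in attached cells. A GEF's available rise is proportional to 1 − P, so GEFs are best sought after deliberate detachment.

This reasoning gives the following procedure.

1. Compare P in attached and trypsinized myoblasts, each with matching mutants. The TC10 evidence covers one sensor and one line, and does not distinguish adhesion loss from other trypsin effects. If suspensions stay high, they may serve. Otherwise, continue with monolayers.
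2. On coated, readable plates, include candidates, sensor alone, both mutants, a known Rac1 GAP, an unrelated GAP and sensor-free cells.
3. After about 48 hours, rinse gently, apply 3.7% formaldehyde for 15 minutes and wash with PBS. Verify the range against live attached wells.
4. Bottom-read several positions per well under PBS, with excitation near 433 nm and emission from 450 to 600 nm. Substitute widefield ratio imaging if background is excessive.
5. Subtract the blank and compute R = I527/I475, then P. If sensor-only P is near zero or the known GAP fails, negatives cannot be interpreted.
6. Call hits from consistent decreases against sensor alone in at least three independent transfections. Try both full-length proteins and catalytic domains, whose results may differ.

A hit shows that the overexpressed protein can lower activity in cells, though it may do so indirectly.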